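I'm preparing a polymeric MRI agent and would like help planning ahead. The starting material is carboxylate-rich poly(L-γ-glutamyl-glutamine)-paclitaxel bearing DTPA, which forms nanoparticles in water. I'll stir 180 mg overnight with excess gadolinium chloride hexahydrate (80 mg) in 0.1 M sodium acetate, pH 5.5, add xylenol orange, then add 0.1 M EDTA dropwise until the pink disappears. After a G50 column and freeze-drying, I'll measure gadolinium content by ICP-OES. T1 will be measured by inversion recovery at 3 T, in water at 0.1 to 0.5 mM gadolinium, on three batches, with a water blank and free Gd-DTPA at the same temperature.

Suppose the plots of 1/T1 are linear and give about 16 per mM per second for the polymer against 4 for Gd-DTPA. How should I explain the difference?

If the obvious interpretation were wrong, the likeliest hidden cause would be gadolinium in the wrong binding site. ICP-OES counts all gadolinium, and a mixture of species can still give linear plots. The roughly 0.2 mmol added will initially occupy backbone carboxylates as well as DTPA, and metal held there would retain more water and could have high relaxivity.

The size of the required contamination matters. If such sites gave roughly 30 to 50 per mM per second, they would need to hold about a quarter to a half of the final gadolinium to raise the average from 4 to 16. EDTA binds gadolinium much more strongly than these carboxylates do, and their metal exchanges readily. Titration to a lasting endpoint should therefore remove most of it, with G50 then separating the small Gd-EDTA complex and dye. A minor residue is possible, but one large enough to explain the result is unlikely.

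The opposite concern is that EDTA strips the intended chelate. DTPA binds gadolinium more strongly even at pH 5.5, releases it slowly, and meets little excess EDTA when addition stops at the endpoint. Any small loss would lower the loading without inflating relaxivity, because concentrations are based on measured gadolinium.

The fourfold gain is best explained by slower rotation. Free Gd-DTPA tumbles in roughly a tenth of a nanosecond or less, too quickly to relax water protons efficiently. Attachment to a large polymer, further constrained by assembly into nanoparticles, lengthens the rotational correlation time and brings the magnetic fluctuations closer to the proton Larmor frequency. About 16 per mM per second is plausible at 3 T, with local flexibility and water exchange limiting the gain. It should be reported per gadolinium, in water at the stated temperature and field, so carrying many ions per particle is not itself the explanation.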